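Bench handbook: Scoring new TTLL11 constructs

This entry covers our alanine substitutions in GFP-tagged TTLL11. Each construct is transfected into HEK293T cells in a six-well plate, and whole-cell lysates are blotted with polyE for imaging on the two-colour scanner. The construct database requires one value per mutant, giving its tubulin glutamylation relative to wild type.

1. Run wild type, empty vector, inactive E441G and binding-defective I594W with each set. I594W helps reveal an unidentified substrate between α- and β-tubulin that remains glutamylated despite poor microtubule binding.
2. Load within the linear range on a 10% gel (74:1 acrylamide:bis, pH 9, Sigma L5750 SDS), because ordinary gels may merge the three bands.
3. Mark α and β using subunit antibodies in the second channel. This step matters most, since the first polyE band under α may be the unknown protein.
4. Box each band individually. Including the middle one flatters defective mutants, and subtracting empty vector cannot remove a signal that TTLL11 creates.
5. Calculate R as β polyE over total tubulin, since the largely tyrosinated α is a poor substrate. For constructs with similar GFP levels, enter (R_mutant − R_empty)/(R_wild-type − R_empty), and log the middle band separately.
6. Verify that I594W loses β signal but keeps the middle band, as this pattern rests on qualitative blots. If it scores like wild type, revisit step 3.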